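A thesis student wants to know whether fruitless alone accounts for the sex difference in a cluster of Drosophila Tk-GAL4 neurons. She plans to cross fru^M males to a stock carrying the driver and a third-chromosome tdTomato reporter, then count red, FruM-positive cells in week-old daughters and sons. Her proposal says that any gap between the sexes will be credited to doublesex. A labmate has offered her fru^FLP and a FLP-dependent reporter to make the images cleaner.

**Question 1. What should she expect from her cross, and which females would answer her question?**

She should expect fru^M/+ daughters to have fewer cells than the roughly five to six per hemibrain found in males. A pilot would tell her the size of that gap. The proper test of sufficiency uses fru^M over the fru^4-40 deficiency, which gives male cell number and gross morphology. She should first recombine the deficiency with her reporter, then cross that stock to fru^M.

Copy number cannot predict this difference. Both kinds of female have one FruM-producing copy, as do +/fru^4-40 males, whose cluster is normal. The mechanism is unknown, so the second allele must be handled as a variable.

**Question 2. Should she accept the labmate's offer, and what other flies does she need?**

She should decline fru^FLP, a hypomorph that substitutes for neither wild type nor a null. Otd-nls:FLPo restricts labeling to the brain without touching fru, and projections plus FruM staining will identify the cells.

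Males that are +/+, +/fru^4-40 and fru^M/fru^4-40 show whether the alleles have effects of their own. Females lacking fru^M provide the baseline, and fru^F/fru^4-40 males test necessity. Her original fru^M/+ daughters remain a distinct group.

**Question 3. How should she analyze the brains, and when may she suggest doublesex?**

She should compare hemibrain counts among full genotypes using ANOVA and Tukey's test, noting faint somata because loss of signal need not be loss of cells. She should then trace the neurons, register them to a standard brain and compare main projection volumes.

Doublesex becomes a stronger candidate if the gap persists in fru^M/fru^4-40 females. If it closes, the allele combination is the likely explanation. Her conclusion covers only this cluster's anatomy: doublesex-dependent P1 neurons are not masculinized this way, and activating a complete Tk-GAL4 cluster still evokes much less lunging in females.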